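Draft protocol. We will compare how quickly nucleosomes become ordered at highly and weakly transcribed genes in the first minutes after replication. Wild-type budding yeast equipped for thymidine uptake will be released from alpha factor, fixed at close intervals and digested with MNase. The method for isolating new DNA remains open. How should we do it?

Comments. Marking new DNA means treating cells while they work, which can distort the result. Anaesthetising zebrafish embryos for imaging, for example, can erase the heat response of an hspb11 reporter.

Such distortion requires a system that is sensitive to the treatment. Yeast lacking CAF-1 can be: in cac1Δ, 50 μM EdU can set off the checkpoint and obstruct S phase, so comparisons with it need an isotope shift and CsCl separation. Your comparison is between genes within wild type, where that dose works. EdU also recovers DNA about three minutes old, whereas density reaches only five, when organisation is about 90% restored.

1. Release the cells into 50 μM EdU.
2. Fix closely spaced samples from early S phase, and digest as planned.
3. Attach biotin, capture and sequence the labelled fragments.
4. Compare promoter-aligned nucleosome peaks between the two gene classes.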